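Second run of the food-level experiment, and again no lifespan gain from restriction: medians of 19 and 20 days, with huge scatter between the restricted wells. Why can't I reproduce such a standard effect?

The scatter suggests your restricted wells aren't getting a consistent dose, so some may be starving while others are well fed. Bacteria settle during dispensing, live ones can regrow, and uneven worm numbers matter most when food is scarce.

First, plot each existing well's median against worm count, plate position and dispensing order. A trend with count calls for equal numbers, about ten per well in a 96-well plate, and no surviving progeny. Edge effects suggest evaporation, so fill the perimeter with water and humidify. A trend with order means mixing the food between rows. Also follow OD600 in spare wells, refreshing food if it falls and using growth-arrested bacteria if it rises.

Next, you may have missed the optimum, since lifespan rises and then falls as food drops. Try five or six threefold dilutions from about 5 × 10⁹ cells/mL, with 80 to 100 worms each.

Timing is the other candidate, because restricting too early harms worms. If you restricted larvae on heat-killed bacteria, check that they reached adulthood, since heated food is less nourishing and even halving it can cause dauer arrest. Raise them all fully fed, add FUdR at late L4 and split around day two of adulthood. Record internal hatching separately, since those early deaths can hide a gain.

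If wells agree but the curve stays flat, test freshly thawed N2 on plates with and without food from day two. A gain there points to your liquid conditions or worm stock.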